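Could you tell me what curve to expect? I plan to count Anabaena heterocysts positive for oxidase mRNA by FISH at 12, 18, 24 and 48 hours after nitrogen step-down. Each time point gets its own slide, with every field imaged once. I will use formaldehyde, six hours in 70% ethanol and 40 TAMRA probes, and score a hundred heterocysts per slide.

Photobleaching is the usual worry in a fluorescence time course, but fresh slides imaged once will not accumulate it. What matters more is that your cells build a coat while you are counting them. When an agent has to travel through dense material, whatever lies beyond its reach fails to respond. In antibiotic screens, for instance, luminous test bacteria set in agar can keep glowing at the rim of a well containing a good producer, probably because the drug spreads poorly.

Your probes may likewise stop short at the heterocyst envelope. The count would then run low, and you would report that transcription had switched off.

As for the shape, that comes from experience with Anabaena, and diffusion alone would not tell you. Expect good labeling at 12 and 18 hours, a blank at 24, and positive mature heterocysts at 48. The freshly completed envelope is probably the tightest. I cannot say what fraction will recover, and your strain may keep a different schedule.

Do not abandon the series at the blank. Add samples at, say, 32 and 40 hours, and check dark cells with a ribosomal RNA probe, which should also fail if entry is blocked. At 48 hours, resist scoring every positive as a new proheterocyst. Both stages have reduced pigment, so identify mature cells by their thick envelopes in brightfield and plot the two classes separately.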